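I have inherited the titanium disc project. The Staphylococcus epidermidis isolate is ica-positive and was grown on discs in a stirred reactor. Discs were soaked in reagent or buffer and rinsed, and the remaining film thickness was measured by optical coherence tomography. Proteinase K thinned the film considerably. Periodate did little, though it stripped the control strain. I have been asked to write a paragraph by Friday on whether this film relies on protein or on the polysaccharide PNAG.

I can say that protein contributes. Can I dismiss PNAG? Periodate can leave a PNAG-dependent film standing, probably because it opens the sugar rings while the chain stays connected. Measuring thickness does nothing to fix that. The control tells me only that the reagent was active, and the protease result leaves room for a film that needs both.

What I need most is dispersin B, which actually severs PNAG. I will give replicate washed discs 20 µg/ml for 30 minutes at 30°C, with matched buffer discs and known PNAG-dependent and PNAG-independent films. My percentage loss will be 100 × (1 − treated thickness/buffer thickness). Since labs disagree, and some find periodate always works, I will rerun it alongside to check our conditions.

If dispersin B thins the film beyond disc-to-disc variation, I will write "mixed". If it does not, a negative anti-PNAG blot would support PNAG independence, while a positive blot would show PNAG without a demonstrated structural role.

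Should neither test be ready by Friday, I will write "protein contributes; PNAG undetermined, possibly mixed".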